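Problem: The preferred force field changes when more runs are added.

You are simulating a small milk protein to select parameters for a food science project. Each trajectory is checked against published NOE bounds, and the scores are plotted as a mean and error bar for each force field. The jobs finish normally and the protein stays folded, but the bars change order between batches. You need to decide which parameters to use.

Cause: Individual runs explore different conformations, whereas the measurement averages over them, so separate scoring inflates violations. Related force fields may also differ by only hundredths of an ångström, which one bad assignment or a different protein can outweigh. That estimate rests on short, unconverged runs of folded proteins, so extend yours to see whether the gap grows.

To repair the score:

1. Confirm that each force field has at least three runs with identical conditions and windows. Check whether one candidate refined the reference structure and might be favored.
2. Combine the runs' distances as R = [mean(r^−p)]^(−1/p), having used the same exponent within runs. Choose 3 unless the window greatly exceeds the tumbling time, in which case choose 6. Try both if uncertain.
3. Average max(0, R − bound) over the entire list, including satisfied restraints. Make sure pseudoatom corrections enter just once. Use single-run scores to diagnose instability.
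4. Sort violations by size. If one residue dominates, recheck its assignments, including whether ring protons should be ambiguous. Apply defensible edits to all candidates and present both versions.
5. Also compare J-couplings, backbone and native hydrogen bonds, polar and nonpolar surface area, radius of gyration, secondary structure and size-normalized RMSD with experiment, retaining structural values for each run.

To choose parameters beyond this protein:

6. Repeat with dozens of diverse, ligand-free monomers. More runs of the milk protein cannot substitute for them.
7. Use a mixed-effects model with force field fixed and protein random, nesting replicates within proteins for unpooled metrics. Apply a power transformation if residuals are not Gaussian. Run a likelihood-ratio test on maximum-likelihood fits with and without force field, followed by pairwise tests per metric with false discovery rate control.
8. Remove each protein and replicate in turn, since one unfolding molecule can create a winner. Report effect sizes, and accept that conflicting metrics may prevent a ranking.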